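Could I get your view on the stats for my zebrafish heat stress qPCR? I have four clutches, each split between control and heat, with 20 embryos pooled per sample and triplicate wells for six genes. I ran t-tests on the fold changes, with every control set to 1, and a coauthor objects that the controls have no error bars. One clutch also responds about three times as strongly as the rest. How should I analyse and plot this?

Run paired t-tests on the ΔCt values, with clutch as the replicate (n = 4). Your coauthor has a point: setting every control to 1 hides their variation and invalidates an ordinary unpaired test. Fold changes are also skewed, so test on the log scale.

1. Average the triplicate wells, then subtract the reference Ct from the target Ct. Check that heat doesn't shift your reference genes.
2. For each clutch, calculate control ΔCt minus heat ΔCt. This is the log2 fold change, assuming efficiencies near 100%, and testing it against zero is the paired test.
3. Calculate the mean and 95% confidence interval (mean ± 3.18 standard errors), then raise 2 to those values to report fold changes.
4. Adjust the p-values across target genes with Holm's method, or Benjamini-Hochberg if the work is exploratory.
5. Plot negative ΔCt for control and heat, one panel per gene, with a line joining each clutch. This shows the control variation your coauthor wants. Alongside, show the four log2 fold changes with their mean and interval.

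Keep the strong clutch unless its melt curves, reference Cts or your notes reveal a fault. Threefold is only about 1.6 cycles, which is plausible biological variation. Don't switch to a Wilcoxon test to accommodate it, because four pairs can never give a two-sided p below 0.125.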